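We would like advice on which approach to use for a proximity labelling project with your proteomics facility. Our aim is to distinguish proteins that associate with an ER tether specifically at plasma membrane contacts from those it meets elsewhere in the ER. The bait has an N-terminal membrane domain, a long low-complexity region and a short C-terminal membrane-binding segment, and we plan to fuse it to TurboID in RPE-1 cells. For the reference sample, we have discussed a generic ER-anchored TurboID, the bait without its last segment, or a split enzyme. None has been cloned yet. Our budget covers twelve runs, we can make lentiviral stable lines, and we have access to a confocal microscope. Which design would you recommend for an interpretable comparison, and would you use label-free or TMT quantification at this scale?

I would use the bait without its last segment as the main reference only if it images well, since it best matches the full protein. Long disordered tails can cluster when one end loses its anchor, as in yeast Ist2, though this varies between tethers and conditions. Split TurboID gives weaker signal and can stabilise contacts artificially.

1. Make full-length, truncated and generic ER lines with cytosolic TurboID. Put it at the same internal position in both baits, leaving the membrane-binding segment free.
2. Before committing runs, check for similar low expression by blot and image the bait and biotinylation. Require smooth ER signal from the truncation, without puncta or contact enrichment. Otherwise, rely on the generic ER reference. Moving the cut or mutating the binding residues may help, but still leaves the tail free.
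3. Run four biological replicates per line, starting with 50 µM biotin for 10 minutes. Prioritise proteins enriched over both references, if both pass.

Label-free quantification, ideally DIA, suits twelve runs and avoids TMT ratio compression.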